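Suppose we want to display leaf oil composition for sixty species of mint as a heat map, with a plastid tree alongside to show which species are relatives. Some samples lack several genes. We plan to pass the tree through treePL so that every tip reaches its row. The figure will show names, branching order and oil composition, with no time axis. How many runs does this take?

Begin with what sequences supply. A branch's length in substitutions per site is b = r × t, where r is the rate and t is the duration. Since the data constrain only the product, treePL uses calibrations and a penalty on rate changes to choose t.

It follows that node heights depend on the estimated lengths, the taxa retained and the dating settings, even when branching order is fixed. The dependence can be large: with one fossil, a plant family's crown can move about 15–20 million years between analyses of the same genome and reads. Anyone interpreting heights should therefore compare sample filters, alignments and settings.

Now consider what this figure uses. It needs the branching order, which treePL takes from the input tree. It also needs equal root-to-tip distances, which every ultrametric solution provides. Changing the durations merely slides internal nodes sideways, leaving each species beside the same row and the same relatives.

All solutions thus convey the same information here. We fix the root at an arbitrary height, run treePL once and draw the heat map.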